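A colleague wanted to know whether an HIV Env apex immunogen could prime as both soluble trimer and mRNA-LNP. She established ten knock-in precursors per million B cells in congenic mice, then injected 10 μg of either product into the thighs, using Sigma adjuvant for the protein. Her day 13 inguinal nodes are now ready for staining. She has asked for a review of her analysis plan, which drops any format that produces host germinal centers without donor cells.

These samples cannot justify dropping the protein. Apex trimer in Sigma adjuvant can recruit almost no rare precursors from muscle, yet prime them at the same dose intraperitoneally. Host germinal centers offer little reassurance, because they can form without the apex arriving intact.

The essential addition is an intraperitoneal protein group with a spleen readout. Mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, and inject it all 24 hours after transfer. Repeat the thigh groups alongside it, treating intramuscular protein as a route control. At day 13, report donor cells as a percentage of germinal center B cells, and verify that they bind antigen but not the epitope-knockout probe.

Before calling the protein inactive, she should also check epitope-specific serum IgG and run an intraperitoneal positive control at about 100 precursors per million. Evidence for this route effect is limited to one trimer and adjuvant, so her two protein groups will show whether it applies to her preparation.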